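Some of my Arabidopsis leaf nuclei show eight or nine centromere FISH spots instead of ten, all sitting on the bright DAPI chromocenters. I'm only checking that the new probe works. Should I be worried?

No, eight or nine spots is normal for Arabidopsis leaf nuclei. The ten centromeres often associate, so two can share a chromocenter or lie too close together to resolve. Signal sitting on the bright DAPI chromocenters is exactly what a working centromere probe should give, and you may notice that the merged spots look larger or brighter.

Go ahead and use the probe. Save a representative image with its exposure settings as a reference for future batches, and store the stock in small aliquots at −20 °C in the dark.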